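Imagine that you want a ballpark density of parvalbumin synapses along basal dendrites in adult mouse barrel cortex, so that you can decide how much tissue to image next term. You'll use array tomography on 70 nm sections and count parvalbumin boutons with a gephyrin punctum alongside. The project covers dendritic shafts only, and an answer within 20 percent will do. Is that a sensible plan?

Well, when does insisting on gephyrin get us into trouble? It happens when we set somata against dendrites. In these thin sections, up to a third of somatic parvalbumin synapses go uncounted, compared with about a tenth on dendrites, and the comparison tilts. Now look at what you're measuring. There isn't a cell body in it. You'll come in about ten percent low, and you've allowed yourself twenty. So keep the gephyrin criterion, mention the small undercount, and go and count your dendrites.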